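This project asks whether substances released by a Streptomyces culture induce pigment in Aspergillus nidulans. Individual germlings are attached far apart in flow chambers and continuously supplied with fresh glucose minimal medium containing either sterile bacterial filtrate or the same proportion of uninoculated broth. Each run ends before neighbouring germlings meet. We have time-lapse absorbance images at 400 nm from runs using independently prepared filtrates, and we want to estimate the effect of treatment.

**Design assessment.** Nutrient medium can obscure induction when it supports a thick colony, probably because a limited supply of inducer is divided among many cells. On plates, that calls for unfed bulk agar and small nutrient plugs. Here the germlings remain isolated and their medium is constantly replaced, so the standard comparison in minimal medium will be used.

**Primary analysis.** We will outline germlings with treatment labels hidden, subtract the local background, and calculate the change in mean absorbance from the first image to the last. Changes will be averaged within each chamber. For each run, the effect is the filtrate chamber's mean minus the control chamber's mean. We will report the average of these differences with a 95% confidence interval, treating independent runs as the replicates.

**Interpretation.** An increase will support induction without bacterial contact, with LC-MS needed to identify the products. A narrow interval around zero will be reported as little or no response at the tested dose and exposure time. A wide interval will be considered inconclusive.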